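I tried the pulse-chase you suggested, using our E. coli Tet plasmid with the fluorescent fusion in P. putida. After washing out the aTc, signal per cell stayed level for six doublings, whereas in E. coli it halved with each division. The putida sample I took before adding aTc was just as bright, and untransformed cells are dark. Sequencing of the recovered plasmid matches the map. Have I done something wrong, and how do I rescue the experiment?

Your washout isn't the problem. The promoter is already fully on in putida, as the bright sample before aTc shows. Even a completely stable protein would dilute 64-fold over six doublings, so the cells are still making it. A Tet cassette that is tight in E. coli can be effectively constitutive in putida, even when intact and at low copy, so the pulse-chase needed an uninduced check in this host first. Other Tet designs do regulate there, with performance varying between labs, so test any replacement in your exact backbone and strain.

1. Look for tetR on the map. Some E. coli strains supply it from the chromosome, in which case your plasmid arrived without a repressor.
2. If it is there, the cause is uncertain, but its promoter or ribosome binding site may work poorly in putida. In either case, try supplying tetR with expression signals validated in putida, on this plasmid or a compatible one. Dark cells that brighten with aTc confirm that TetR was limiting.
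3. If you select with tetracycline, change the marker, since it also induces the promoter.
4. Before repeating, confirm that uninduced cells are close to untransformed ones. Then pulse with the lowest effective aTc dose, wash twice and keep the cells exponential during the chase.

If repression stays poor, move the fusion to a rhamnose-inducible system, ideally in single copy. If you only need protein stability, you can use the current strain now by blocking translation and following the fusion by western blot. Check that the inhibitor works first, as putida tolerates chloramphenicol well.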